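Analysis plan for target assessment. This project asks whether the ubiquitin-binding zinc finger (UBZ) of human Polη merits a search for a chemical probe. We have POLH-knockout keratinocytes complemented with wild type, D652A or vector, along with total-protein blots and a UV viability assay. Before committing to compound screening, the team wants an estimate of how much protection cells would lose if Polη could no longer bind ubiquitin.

Polη carrying a UBZ substitution can be scarce on chromatin and protect much less than nuclear-targeted Polη without the domain. D652A alone could therefore oversell this target.

We will add residues 1–511 bearing a C-terminal nuclear localization signal, and a full-length PIP2 mutant to control for the deleted PCNA-binding box. All pools will have comparable expression. With and without UV, each will undergo detergent extraction and micrococcal nuclease digestion, followed by blotting of whole-cell, soluble, chromatin and insoluble fractions.

If D652A is depleted from chromatin and protects less than the truncation, the screening decision will rest on (PIP2 mutant − truncation)/(wild type − vector), calculated from doses leaving 37% survival. We anticipate partial dependence. Concordant designs with normal chromatin levels would make attribution to binding firmer.

A secondary analysis will compare the full-length triple PIP mutant with the PIP1/PIP3-mutated truncation. Lower protection by the latter will support a UBZ role masked by redundancy.

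The truncation also removes RAD18-binding, REV1-binding and regulatory sites. Existing evidence comes from transformed fibroblasts assayed with caffeine, so keratinocytes may differ.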